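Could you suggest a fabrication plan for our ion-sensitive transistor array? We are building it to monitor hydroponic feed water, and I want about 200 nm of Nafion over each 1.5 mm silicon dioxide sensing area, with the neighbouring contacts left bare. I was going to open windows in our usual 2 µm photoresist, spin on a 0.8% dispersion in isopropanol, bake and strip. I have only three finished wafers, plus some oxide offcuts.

Make those windows in 15–20 µm of resist, such as AZ 4620. Your 2 µm looks generous beside the dry film, but the dispersion is only about 0.3% solids by volume, so 200 nm corresponds to nearly 70 µm of liquid. Low walls probably stay submerged while a continuous sheet forms, which can pull pads away during stripping. Deep wells help isolate each pad as the solvent evaporates.

This advice rests on one laboratory's experience, and thin resist is not proven to fail. Process an offcut first and count missing or bridged pads.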